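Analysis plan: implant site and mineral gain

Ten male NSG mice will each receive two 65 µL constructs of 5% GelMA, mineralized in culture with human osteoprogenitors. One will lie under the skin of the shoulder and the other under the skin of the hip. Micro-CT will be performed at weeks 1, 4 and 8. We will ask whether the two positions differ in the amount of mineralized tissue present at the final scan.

**Condition for the comparison.** All constructs will receive BMP-2 at implantation, at a starting dose of 22.5 µg in 40 µL fibrin glue. Without it, such gels lose their mineral within weeks of subcutaneous placement and form no bone. Both positions would then read near zero at week 8, which could be mistaken for evidence that they support bone equally well. With it, mineralized volume grows for about two months.

**Preparation for the first scan.** To allow detection at week 1, the four-week preculture will open with three days in growth medium containing 9 mM calcium chloride, 4.2 mM dipotassium phosphate, 100 µg/mL osteopontin and 25 mM HEPES. Osteogenic medium will follow.

**Measurement.** One threshold will apply to all scans, and histology will establish the presence of bone. Volumes will be reported as total mineral, because it is unknown whether the original deposit survives within the new bone.

**Primary analysis.** We will subtract hip volume from shoulder volume within each mouse at week 8 and report the mean paired difference between BMP-2-loaded implants, with its 95% confidence interval.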